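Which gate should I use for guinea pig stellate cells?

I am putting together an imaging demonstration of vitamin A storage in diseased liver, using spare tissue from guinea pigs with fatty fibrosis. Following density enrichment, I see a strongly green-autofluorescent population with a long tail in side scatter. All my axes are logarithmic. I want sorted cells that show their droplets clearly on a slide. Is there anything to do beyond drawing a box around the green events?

**Best answer:** Yes, give the box a side-scatter ceiling. With hypertrophied mouse stellate cells, that tail yields mainly opaque cells whose whole cytoplasm glows, so brightness cannot certify them.

Make side scatter linear to separate the bands, using the 561 nm laser if you can. Because this is unverified in guinea pigs, test-sort medium and high scatter and score 100–200 cells from each microscopically for discrete fluorescent droplets. Stop the gate where opaque cells become the majority, and take the medium band. Sort at least double your requirement, as perhaps half will be intact.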